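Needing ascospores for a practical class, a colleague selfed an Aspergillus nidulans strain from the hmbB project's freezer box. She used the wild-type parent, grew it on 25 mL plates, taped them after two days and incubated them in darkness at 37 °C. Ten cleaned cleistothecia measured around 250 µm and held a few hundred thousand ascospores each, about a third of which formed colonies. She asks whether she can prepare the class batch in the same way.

She can. Taping gives a misleading picture when the strain lacks hmbB, because that mutant needs deep, unsealed agar and several weeks to produce a few well-filled cleistothecia at its margin. Her strain is the wild-type parent, which fruits well whether the dish is sealed or not. Its diameters, spore counts and viability are all as expected, so extra agar and a longer wait would solve nothing here. She should pour the usual plates, tape them on day two and harvest as before.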